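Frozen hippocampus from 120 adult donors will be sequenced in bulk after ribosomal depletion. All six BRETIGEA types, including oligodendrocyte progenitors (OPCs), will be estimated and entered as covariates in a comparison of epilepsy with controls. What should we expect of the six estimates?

Comments: The draft treats each catalogue entry as a measurable quantity. Pooling unrelated signals also yields a number, so expect six respectable-looking columns whatever their worth.

The OPC column is the doubtful one. In aged neocortex those markers correlate at about 0.1, versus 0.4–0.8 for other types, and give unsteady estimates. This is unexplained and may differ in hippocampus. If it holds, your results would be adjusted for OPCs in name only. Add these steps:

1. Compute the median pairwise correlation among each type's top 100 markers.
2. Estimate composition from 50 markers picked randomly from each top 500 (OPCs: 25 from 250). Repeat 100 times and correlate the runs.
3. Drop types with correlations near 0.1 and poor agreement between runs.
4. Plan on the five other types, adding OPCs only if these checks support them.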